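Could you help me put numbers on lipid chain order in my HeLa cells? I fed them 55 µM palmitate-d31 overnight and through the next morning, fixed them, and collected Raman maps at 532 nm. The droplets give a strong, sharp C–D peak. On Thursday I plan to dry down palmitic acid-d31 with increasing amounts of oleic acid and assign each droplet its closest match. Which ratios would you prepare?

Change the lipids first. Your sharp peak suggests ordered chains, whose band palmitic/oleic standards fail to reproduce even as you vary the ratio, probably through incomplete mixing.

Dry DOPC/DPPC-d62 mixtures from chloroform onto calcium fluoride at ratios of 0–8, in steps of 0.5. These cover almost every cellular band shape. Fit your droplets against them over 2000–2300 cm⁻¹, allowing for background and slope, and report the best ratio as an order index. Expect nearly pure DPPC-d62. Check the match by overlay, and mark droplets peaking at still lower wavenumber as out of range.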